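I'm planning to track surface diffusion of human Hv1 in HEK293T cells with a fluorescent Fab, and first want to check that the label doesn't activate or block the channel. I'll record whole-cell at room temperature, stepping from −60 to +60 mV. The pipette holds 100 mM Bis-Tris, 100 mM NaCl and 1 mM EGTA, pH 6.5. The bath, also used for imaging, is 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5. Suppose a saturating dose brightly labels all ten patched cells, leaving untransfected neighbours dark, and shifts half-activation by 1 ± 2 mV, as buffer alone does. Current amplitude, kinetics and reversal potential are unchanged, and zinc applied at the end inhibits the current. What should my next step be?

The purpose of this control is to learn whether Fab-bound Hv1 behaves like unlabelled Hv1. An unchanged current would mean little if the Fab had failed to bind under recording conditions. Here, all ten patched cells were bright at a saturating dose, and untransfected neighbours stayed dark, so absent binding and nonspecific sticking are both poor explanations.

The current could conceivably belong to something else. However, the outward pH gradient and depolarizing steps suit Hv1, zinc inhibits the response, and overexpressed channels should dominate any small endogenous proton current. Zinc also shows that the recording could reveal inhibition if it occurred.

Proton depletion can distort Hv1 amplitude and kinetics, but both solutions contain 100 mM buffer near its useful pH. The stable reversal potential argues against a drifting gradient that happened to conceal a Fab effect. Activation could be missed if only maximal current had been compared, but half-activation and kinetics were measured too. A shift of 1 ± 2 mV, matching buffer alone, leaves little room for a meaningful gating change.

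I also need the result to carry over to imaging. The bath is identical, so there is no change in external pH or ionic composition to alter binding. Intact cells will set their own voltage and internal pH, but that gives no particular reason for a label that is inert across closed and open states to become active. A monovalent Fab should not crosslink Hv1 dimers, and its drag in water should be small beside that of the membrane. Tracking will also use less label than was tested.

The next step is to proceed to the diffusion measurements with this Fab, in the same bath at room temperature, diluted enough to resolve individual spots. I would include untransfected cells at the same imaging settings, since faint background matters more with single molecules. I am quite confident that the label neither activates nor blocks Hv1 appreciably under these conditions.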